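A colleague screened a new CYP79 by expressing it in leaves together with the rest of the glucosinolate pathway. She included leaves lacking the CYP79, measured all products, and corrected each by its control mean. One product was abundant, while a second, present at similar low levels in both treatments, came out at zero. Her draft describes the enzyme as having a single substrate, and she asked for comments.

Subtracting the control is customary, but it assumes that host background survives the addition of an active CYP79. That background can vanish, so her second product could be wholly enzyme-derived. She should call it unresolved and show unsubtracted values beside two controls at matched strain doses: no CYP79, and a similarly active CYP79 that cannot use that amino acid. Suppression is sparsely documented, and comparing these controls tests it. If only the unrelated enzyme removes the peak, minor activity is plausible. Any conclusion applies only to the downstream pathway she used.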